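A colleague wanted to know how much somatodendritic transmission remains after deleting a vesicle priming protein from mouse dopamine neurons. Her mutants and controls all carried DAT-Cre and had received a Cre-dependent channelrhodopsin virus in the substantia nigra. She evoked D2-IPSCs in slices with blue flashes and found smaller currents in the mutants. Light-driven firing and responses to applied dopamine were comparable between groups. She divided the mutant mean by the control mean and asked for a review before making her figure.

D2 receptors in the midbrain respond to transmitter from norepinephrine axons as well as from dopamine neurons. A stimulating electrode recruits both sources, and a deletion confined to dopamine neurons spares the first, so the mutant response looks better preserved than it is. Electrical experiments therefore call for suppressing those axons in both genotypes with the α2 agonist UK14,304, confirming recovery with idazoxan, and comparing the resistant currents.

Her responses, however, were evoked by light, with the opsin restricted to dopamine neurons by DAT-Cre. The flashes do not fire norepinephrine axons, so there is no such contribution to remove. Her calculation is appropriate, and the extra drugs are unnecessary.

For the figure, she should average cells within each mouse, report 100 × mutant mean / control mean, and bootstrap mice for a confidence interval. Her existing controls argue against weaker excitation or reduced receptor responsiveness. The legend should call the result remaining D2 transmission, since current need not be proportional to the amount of dopamine released.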